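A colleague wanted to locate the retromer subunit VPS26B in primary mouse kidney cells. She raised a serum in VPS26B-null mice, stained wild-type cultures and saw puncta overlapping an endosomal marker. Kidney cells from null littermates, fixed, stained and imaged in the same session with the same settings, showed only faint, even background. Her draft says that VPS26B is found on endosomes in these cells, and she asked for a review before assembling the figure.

Her conclusion is sound. A serum of this kind can mislead when it also recognizes a related protein in the same compartment, particularly in cells with little of the target and plenty of the relative. Raising it in a knockout does not exclude that possibility, and VPS26A would be the natural candidate here.

However, the puncta are absent from the null littermates' kidney cells. Those cultures match hers in species, cell type and handling, and they retain the gene for VPS26A. If antibodies bound to VPS26A were producing the pattern, it should have persisted. She has therefore already shown that the signal depends on VPS26B in the very assay she is interpreting. Measuring the whole family against purified standards or adsorbing the serum is unnecessary for this claim.

She should assemble the figure as planned, showing both genotypes with identical display settings and including the endosomal marker. The usual measurement of overlap across independent cultures can accompany it, and the sentence in her draft can stay as written.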